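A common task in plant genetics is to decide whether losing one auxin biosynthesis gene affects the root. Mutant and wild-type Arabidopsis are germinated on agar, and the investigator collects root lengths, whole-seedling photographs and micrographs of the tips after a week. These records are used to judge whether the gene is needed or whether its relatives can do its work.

Such records arise from a genotype responding to a particular plate orientation and light history. Horizontal, illuminated plates can conceal weak deficiency and suggest complete redundancy. Instead, grow seedlings vertically throughout three dark days and four days of constant light, then examine root direction and meristems. Even the mild mutant wei8 then develops the impaired gravitropism and degeneration usually associated with wei8 tar2. Because support comes largely from this one mutant, include it and wild type on every plate, and trust negative results only when those controls differ clearly.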